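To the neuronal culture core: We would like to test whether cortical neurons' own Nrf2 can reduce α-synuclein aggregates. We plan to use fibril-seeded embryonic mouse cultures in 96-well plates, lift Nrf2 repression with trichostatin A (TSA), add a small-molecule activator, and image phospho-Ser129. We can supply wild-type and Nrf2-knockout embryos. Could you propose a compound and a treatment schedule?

Reply: The choice takes some care, because your endpoint responds to cell stress and the compounds on offer can cause it. An agent that harms cells while rousing their defences may hide whatever those defences achieve. Neurons have little antioxidant reserve, and oxidation promotes α-synuclein aggregation, so a harsh activator could leave you reporting that Nrf2 does nothing.

The standard choice, tBHQ, gives just such a false negative in neurons overexpressing α-synuclein, and may do so in your seeded cultures. At 10 µM after TSA, it can switch on Nrf2 targets while α-synuclein barely changes. Its own oxidative stress is the suspected reason, though this has not been established.

We propose ranking compounds by how much they stress neurons for the same Nrf2 activation. Our pilot would compare 5, 50 and 250 nM CDDO-TFEA with 1, 10 and 50 µM tBHQ for 8 hours. Astrocyte Srxn1 will report activation, and Jun in pure neurons will report stress, backed by survival at 24–48 hours. This test favours nanomolar CDDO-TFEA, but as that is also an electrophile, we want to confirm its window.

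We would then give 1 µM TSA for 8 hours and the selected CDDO-TFEA dose for 24, with single-drug controls. Expect the combination to roughly halve aggregate staining in wild-type neurons, while it should fail in your knockouts.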